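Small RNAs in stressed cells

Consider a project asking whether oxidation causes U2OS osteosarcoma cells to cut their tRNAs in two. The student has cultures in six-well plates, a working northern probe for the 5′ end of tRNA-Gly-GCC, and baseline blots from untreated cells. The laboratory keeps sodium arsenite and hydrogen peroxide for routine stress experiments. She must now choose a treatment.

She should apply 100 µM menadione for 2 hours, with and without 5 mM N-acetylcysteine (NAC). This antioxidant abolishes menadione-induced halves but leaves arsenite-induced cleavage untouched, so arsenite cannot establish oxidation as the cause. Strong yields require both RNase release from the inhibitor RNH1 and oxidative inhibition of RTCB, a ligase that probably reseals nicked tRNAs. Menadione does both, whereas arsenite only releases RNases and peroxide only inhibits RTCB. Because laboratories report mixed results, she should verify rescue herself, also using a non-thiol antioxidant, since NAC can react with menadione.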